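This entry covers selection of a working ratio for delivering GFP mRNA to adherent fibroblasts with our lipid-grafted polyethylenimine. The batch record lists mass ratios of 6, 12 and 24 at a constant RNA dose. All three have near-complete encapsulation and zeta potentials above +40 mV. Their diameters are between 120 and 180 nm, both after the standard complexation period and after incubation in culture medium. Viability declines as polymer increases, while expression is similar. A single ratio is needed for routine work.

Data like these arise when increasing amounts of polymer are added to a fixed amount of RNA. Once the RNA is bound, much of the extra polymer remains free and can damage membranes. A low ratio can nevertheless be the most toxic when it binds the RNA but fails to keep the particles apart, producing micron-sized aggregates that probably settle onto cells. Here every preparation stays below 200 nm, including in medium. The ordinary choice of the least polymer that works therefore applies.

1. Accept all three ratios as dispersed. Their sizes were recorded under the conditions of use, so there is no aggregation for an acidic remake or a settling investigation to explain.
2. Express viability relative to untreated cells on the same plate, and check the buffer-only wells. This separates the effect of the formulation from losses caused by handling.
3. Read the decline as ordinary dose-dependent polymer toxicity. Free polymer is the likely contributor. Polymer-only wells can support that reading, although they contain more unbound polymer than complexes made with the same total amount.
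4. Set the minimum viability and fraction of GFP-positive cells that the downstream experiment requires. Binding the RNA does not by itself guarantee useful delivery.
5. Take the lowest ratio that meets both requirements. Ratio 6 is the choice if it clears them, because further polymer costs cells without improving expression.
6. Confirm the choice with independently mixed preparations on separate days. Replicate wells filled from one tube do not reveal variation in mixing.
7. Record the polymer lot, buffer, concentrations, waiting time and RNA dose alongside the ratio. The choice holds for those conditions, and a change in them or a move below ratio 6 calls for fresh size and viability measurements.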